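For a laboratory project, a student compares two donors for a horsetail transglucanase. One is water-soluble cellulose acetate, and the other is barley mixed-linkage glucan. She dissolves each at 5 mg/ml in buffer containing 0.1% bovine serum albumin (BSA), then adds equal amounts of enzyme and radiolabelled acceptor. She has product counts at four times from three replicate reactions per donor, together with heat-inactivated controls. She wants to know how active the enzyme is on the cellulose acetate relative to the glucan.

**Question 1. When can a shared reaction mix distort a donor comparison, and does that apply here?**

It can do so when one donor is insoluble cellulose, such as cotton or filter paper. With only 0.1% BSA, activity on the solid can be strongly suppressed, probably because enzyme adsorbs to the fibres and can reach only a few chains. About 3% BSA can relieve this while hardly changing activity on soluble donors. In that setting, one titrates BSA on both donors and measures how much enzyme the cellulose holds back.

The deciding fact here is that this cellulose acetate is water-soluble. Neither donor presents a fibre surface, so the student has no reason to raise the BSA or test retention. Her existing measurements will serve.

**Question 2. How should she calculate the relative activity?**

She first subtracts the corresponding heat-inactivated control from each count. Next, she plots corrected counts against time for each reaction and fits a line to the initial straight portion. She converts each slope to product formed per unit time, using the counting efficiency and the acceptor's specific radioactivity, and averages the three rates for each donor. She then applies this formula:

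Relative activity (%) = 100 × mean rate on cellulose acetate ÷ mean rate on mixed-linkage glucan.

For independent reactions, she estimates the fractional standard error of the result by squaring the fractional standard errors of the two means, adding them and taking the square root.

**Question 3. What may she conclude?**

She may take the percentage at face value as a comparison of these two dissolved donors at 5 mg/ml. Her report should give the acceptor, pH, temperature and BSA concentration. A single donor concentration does not establish intrinsic specificity, and a soluble derivative does not show how the enzyme would behave on cellulose in a cell wall.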